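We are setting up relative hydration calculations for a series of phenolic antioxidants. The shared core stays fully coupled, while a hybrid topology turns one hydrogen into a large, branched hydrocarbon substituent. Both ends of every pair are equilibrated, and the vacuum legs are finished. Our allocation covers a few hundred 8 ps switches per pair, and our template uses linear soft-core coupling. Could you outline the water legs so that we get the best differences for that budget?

Linear coupling is the standard choice, but it advances whether or not water has left the new substituent's space. As with inserting a whole molecule, stragglers get forced out late and irreversibly.

Let the coupling respond to them through enveloping distribution sampling, with soft cores still on.

1. Evaluate ΔU = U_B − U_A in the parent (A) and substituted (B) ensembles, recording means μ and standard deviations σ.
2. Define a traveling target, E(λ) = (1−λ)μ_A + λμ_B.
3. Begin with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Because s is negative, configurations trailing the target feel more of the substituent and make room earlier.
4. Drive λ linearly each way under U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)], with the offset's motion included in the work.
5. Take the Bennett acceptance ratio estimate, add E(1), and subtract the vacuum leg.

The molecular evidence concerns whole-solute hydration, so try one pair with both protocols first. Keep whichever gives the smaller sum of mean forward and backward work.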